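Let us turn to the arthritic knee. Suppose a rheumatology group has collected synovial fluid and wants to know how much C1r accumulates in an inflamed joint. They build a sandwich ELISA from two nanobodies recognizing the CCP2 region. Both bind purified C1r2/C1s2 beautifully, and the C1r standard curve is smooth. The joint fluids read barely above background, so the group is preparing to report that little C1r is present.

Color develops in a well only when both nanobodies reach the same target. Now, much of the protein in joint fluid comes from blood, where C1r travels with C1s and C1q in the calcium-dependent C1 complex. That assembly probably conceals the CCP2 epitopes, so a pale well may have received plenty of C1r.

You might object that the binding was excellent. But it was measured one nanobody at a time, without C1q. You might also calculate that dilution should pull C1 apart. Do not rely on that, because serum C1r can stay undetectable even when diluted a hundredfold.

Instead, take the calcium away. Dilute both fluid and standards in PBS with 0.05% Tween-20, 0.5% BSA and, crucially, 5 mM EDTA. Add no calcium. Capture for two hours at 37 °C, wash and detect.

Support for this is limited and comes from blood samples, so test joint fluid and purified C1r with and without EDTA. If only the fluid gains signal, that points to unmasking. Then make sure several dilutions give the same corrected concentration.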